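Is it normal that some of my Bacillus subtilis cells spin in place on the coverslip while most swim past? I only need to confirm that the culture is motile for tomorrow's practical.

Yes, that's normal, and your culture is motile. The spinning cells have almost certainly stuck to the glass by a flagellum, so the motor turns the cell body instead of pushing it along. Cells swimming past in different directions are all the confirmation you need, since Brownian motion only jiggles them on the spot and drift carries everything the same way.

For tomorrow, the main thing is to have the culture at a similar stage. B. subtilis usually swims best in late exponential to early stationary phase, while very young cultures can be full of nonmotile chains and old ones become sluggish. I'd dilute an overnight culture about 1:100 into LB and shake it at 37 °C for three to four hours, with plenty of headspace. Starting a second flask an hour later gives you a spare. If the class is too early for that, grow the overnight culture at 25 to 30 °C and check a drop beforehand.

Have the students make their mounts just before looking, because the cells slow down as oxygen runs out under the coverslip. If that happens, look near the edge or beside an air bubble. A 40× objective with phase contrast works well, as does brightfield with the condenser diaphragm mostly closed. The spinners are worth pointing out too, as they show that the flagellar motor really rotates.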